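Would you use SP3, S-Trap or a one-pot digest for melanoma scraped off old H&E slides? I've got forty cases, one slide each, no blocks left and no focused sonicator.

I'd use S-Trap micro columns. They let you extract old, fixed tissue in strong SDS, and they avoid relying on bead capture from an extract full of stain, melanin and unsheared DNA. Heat and an ordinary sonic bath are sufficient.

1. Scan every slide and record tumour area and pigmentation, since you are destroying the only section.
2. Soak off the coverslips in xylene, which can take days, then use two fresh changes to clear the mountant.
3. Take the slides through graded ethanol, destain for about 30 seconds in 1% HCl in 70% ethanol, and rinse in water. Scrape while damp so the flakes don't fly.
4. Heat in 25 to 50 µL of 5% SDS, 100 mM Tris, pH 8.5, at 95 °C for 90 minutes. Bath sonicate or vortex hard before and after.
5. Reduce with 10 mM DTT, alkylate with 25 mM iodoacetamide, and spin at 16,000 g for 10 minutes so insoluble pigment doesn't clog the trap. Keep the pellet.
6. Acidify and load according to the manufacturer's protocol, then wash four or five times with the buffered 90% methanol.
7. Digest overnight at 37 °C with 1 µg of trypsin in 20 µL of 50 mM TEAB, keeping the column humid, then elute and dry.

If an eluate is still brown, spin it again and pass it through a C18 tip, because melanin can foul the analytical column.

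Tumour size is what would change my choice. If most cases are below roughly 5 to 10 mm² on a 4 µm section, column losses matter, and I'd use a one-pot digest in 0.1% DDM and TEAB followed by C18 cleanup. SP3 is attractive if you already have it working on stained tissue, but forty samples hardly need its throughput. If you do use SP3, reduce and alkylate after the bead washes, since doing so in H&E lysate can sharply lower peptide yield, probably because of eosin.

Rehearse on expendable slides of similar age, including a heavily pigmented one, then use one method throughout, with your comparison groups balanced across batches.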